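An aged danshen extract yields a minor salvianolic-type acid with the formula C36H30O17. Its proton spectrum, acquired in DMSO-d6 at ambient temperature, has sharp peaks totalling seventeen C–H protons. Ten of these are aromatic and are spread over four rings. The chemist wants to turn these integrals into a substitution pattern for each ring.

A proton fixes a peak's area, so a line twenty times wider stands one twentieth as tall. In these acids, individual aromatic and oxymethine lines can widen enough to vanish while others stay sharp. Exchange between conformations is a plausible but untested cause. Carbon signals can vanish similarly.

It follows that observed C–H ≤ true C–H. Since ring substituents equal six minus ring protons, each overlooked aromatic proton creates a false substituent. The deficit here is 30 − 17 − exchangeable H, and assuming thirteen exchangeable protons would merely conceal it.

The lines must therefore be narrowed before the rings are assigned. Add a few microlitres of D2O to the tube, reacquire and recount, including broad peaks that emerge. If signals remain missing, record HSQC and HMBC near 328 K, taking carbon shifts from cross-peaks. Failing that, try methanol-d4 or acetone-d6. Support for these conditions is limited, so verify that all atoms and coupling partners are accounted for. Then assign substitution and link the units by HMBC and, where needed, NOESY.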